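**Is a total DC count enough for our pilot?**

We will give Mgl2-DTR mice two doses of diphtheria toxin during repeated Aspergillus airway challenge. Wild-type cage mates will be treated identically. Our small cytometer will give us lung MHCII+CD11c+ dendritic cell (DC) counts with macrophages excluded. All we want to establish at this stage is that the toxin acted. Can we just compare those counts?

Yes, compare total DCs per lung between the two groups as planned. Totals mislead during repeated CD11c-directed depletion in fungal allergy, where rising CD64+ inflammatory DCs cover up conventional DC losses and subsets must be counted separately. Your depletion is Mgl2-directed and uses two doses. That masking does not occur with this design, and total lung DCs fall. The count will not identify which subsets declined, but your pilot does not ask that. Take a lower total than in the cage mates as confirmation that the toxin acted.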